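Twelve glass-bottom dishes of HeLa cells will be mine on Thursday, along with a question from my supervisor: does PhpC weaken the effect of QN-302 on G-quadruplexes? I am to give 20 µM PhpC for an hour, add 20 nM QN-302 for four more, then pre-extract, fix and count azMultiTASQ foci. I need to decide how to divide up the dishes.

I should reserve dishes for PhpC alone and measure the combination against those. In this assay PhpC, although a destabilizer, multiplies cytoplasmic foci about four- to fivefold. Comparing the combination only with QN-302 would tangle that increase with any weakening of the drug.

For each compartment, I'll set QN-302 over untreated beside combination over PhpC. A bigger denominator shrinks a ratio by itself, so I also want γH2AX, a damage marker that PhpC alone leaves unchanged.

That makes three dishes each for untreated, QN-302, PhpC and both, with two going to azMultiTASQ and one to γH2AX.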